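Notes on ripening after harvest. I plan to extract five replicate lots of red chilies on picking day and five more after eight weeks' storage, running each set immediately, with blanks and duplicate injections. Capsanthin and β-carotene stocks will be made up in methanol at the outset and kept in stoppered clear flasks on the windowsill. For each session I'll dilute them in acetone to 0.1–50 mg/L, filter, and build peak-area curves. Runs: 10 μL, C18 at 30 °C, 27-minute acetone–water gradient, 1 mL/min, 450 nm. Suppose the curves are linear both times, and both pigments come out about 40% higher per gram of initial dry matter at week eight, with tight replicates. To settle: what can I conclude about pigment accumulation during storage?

If this 40% rise turned out to be false, where would the error have hidden? My blanks test contamination, duplicate injections test precision, and replicate lots test variation among chilies. Expressing results per gram of initial dry matter takes care of weight loss. None of these checks whether the standards still contain what their labels say.

Instrument drift is one candidate, but I recalibrate in each session, so a change in detector response affects standards and samples alike and largely cancels. It would hardly leave a 40% difference.

The stocks are another matter. They spend eight weeks in methanol, in clear glass, in daylight and with air in the headspace. Carotenoids isomerise and oxidise under those conditions, losing absorbance at 450 nm, and β-carotene is also poorly soluble in methanol and may deposit and be filtered out. Every dilution of a weakened stock is low by the same fraction, so the curve stays linear while its slope falls. All my week-eight samples then read high together, with tight replicates.

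To produce the whole rise, the stocks need only fall to 1/1.4 of their starting strength, a loss of about 29%. That is very plausible on a windowsill, and the loss could well be greater. Chilies can continue making carotenoids after picking, but these numbers could equally conceal no change or a real decline.

I therefore cannot conclude that pigment accumulated, and the likeliest explanation for the apparent rise is decayed standards. I should prepare fresh stocks for each session from solids kept frozen and dark, use a suitable solvent such as acetone, and verify concentration by absorbance and purity by HPLC. If the runs were already done, I would compare the two calibration slopes and the raw sample areas, then requantify the week-eight extracts promptly against fresh standards.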